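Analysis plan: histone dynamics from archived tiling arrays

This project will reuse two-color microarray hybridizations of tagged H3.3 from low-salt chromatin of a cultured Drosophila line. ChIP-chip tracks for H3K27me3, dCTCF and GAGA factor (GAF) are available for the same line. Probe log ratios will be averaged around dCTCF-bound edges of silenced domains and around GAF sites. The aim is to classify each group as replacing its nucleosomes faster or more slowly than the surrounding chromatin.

Classification will rest on metabolic labeling of new histones in this line. Whatever the readout, H3.3 would probably mark both groups as fast, yet labeling tends to rise at GAF sites and fall at dCTCF-bound edges. We will therefore plot H3.3, labeling and nucleosome density separately for each group, compare the H3.3 summit with adjacent probes, and test whether nucleosome depletion explains any dip. If matched labeling is unobtainable, we will report only enrichment at the edges, noting that slower exchange is likelier there, on evidence confined to averages from one line.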